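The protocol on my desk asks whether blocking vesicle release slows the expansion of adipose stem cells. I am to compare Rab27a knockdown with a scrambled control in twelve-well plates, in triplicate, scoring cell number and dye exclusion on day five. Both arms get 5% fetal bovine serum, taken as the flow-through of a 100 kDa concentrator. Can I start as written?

I am looking for a decrease, which requires a control with room to fall. Yet both arms depend on a supplement that has been through a coarse separation. If such a step takes away what drives the response, both groups sink together and the gap between them can vanish.

The concentrator is meant to remove bovine vesicles, but it also retains the bulk of the protein, with a good share of the growth factors. These cells can grow poorly in 5% flow-through. My scrambled controls might hardly expand, dye exclusion could look fine, and I would report that vesicle release has no bearing on growth. I can't rely on going to 10%, where results vary between laboratories.

So I'll change the serum before transfecting anything. Polyethylene glycol takes out about as many particles while leaving roughly quadruple the protein, and appears to preserve growth at 5%, although that needs wider confirmation. I'll add 5 mL sterile 50% w/v PEG 6000 to 20 mL serum, keep it at 4°C overnight, spin at 1,500 × g for 30 minutes, and sterile-filter the supernatant. Residual PEG has unknown effects on vesicle formation, so I need a PEG-only control. First, though, untransfected cells in 5% treated serum must show five-day expansion comparable to that in the equivalent 4% untreated serum.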